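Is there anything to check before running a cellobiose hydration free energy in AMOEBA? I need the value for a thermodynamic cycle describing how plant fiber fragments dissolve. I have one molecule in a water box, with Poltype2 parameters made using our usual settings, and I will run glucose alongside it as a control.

Check the hydroxyl oxygen quadrupoles against their gas-phase values. The customary workflow multiplies them by 0.6–0.7, a small-alcohol correction that weakens every hydroxyl's hydrogen bonds. Glucose ends up roughly 4–6 kcal/mol less negative than its usual, admittedly uncertain, experimental value, and cellobiose loses more because it has more hydroxyls. If yours were reduced, divide every component by the applied factor in both molecules, and add no hydrogen scaling. Full quadrupoles make the already slow diffusion in concentrated solutions worse, so don't assume they help above about 0.5 mol/kg.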